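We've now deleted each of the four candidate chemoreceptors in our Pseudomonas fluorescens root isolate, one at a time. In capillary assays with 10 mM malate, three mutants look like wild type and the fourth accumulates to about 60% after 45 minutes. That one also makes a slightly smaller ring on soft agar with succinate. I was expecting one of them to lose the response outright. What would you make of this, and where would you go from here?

My best bet is overlapping receptors, with your fourth contributing part of the response. Pseudomonads often have 25 or more chemoreceptors, and several can detect the same organic acid, so single deletions rarely abolish taxis. The smaller succinate ring fits a dicarboxylate receptor, but slower growth or swimming could also explain it.

I would go in this order:

1. Check that the defect is specific. Compare swimming speed, growth on malate and succinate, and taxis toward 0.1% Casamino Acids. A similar drop with amino acids suggests a general defect.
2. Run capillaries with 0.01 to 50 mM malate and succinate, neutralised to match the buffer. Losing a sensitive receptor may show much more clearly below 10 mM. Use three independent cultures, buffer blanks and 20 to 30 minutes to limit consumption.
3. Complement the mutant at near-native expression, since excess receptor can itself disturb taxis.
4. Delete the other three in that background, as doubles and then the quadruple. Their contributions may only appear once the fourth is gone.

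If the quadruple still responds, look for further homologues of McpS and PA2652, and consider energy taxis through Aer. A motile, nonchemotactic cheA mutant will show you what complete loss looks like. Grow all strains identically, because carbon source can change receptor expression.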